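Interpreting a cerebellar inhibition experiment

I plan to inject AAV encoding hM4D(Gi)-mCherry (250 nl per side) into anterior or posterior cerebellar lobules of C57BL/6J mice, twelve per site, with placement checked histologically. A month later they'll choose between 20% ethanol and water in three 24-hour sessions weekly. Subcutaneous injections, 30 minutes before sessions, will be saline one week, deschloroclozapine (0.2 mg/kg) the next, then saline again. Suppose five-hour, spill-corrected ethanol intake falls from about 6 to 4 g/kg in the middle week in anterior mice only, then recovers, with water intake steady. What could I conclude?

Follow one of your mice through a session. It is picked up, injected and returned to its cage, just as in the saline weeks. Deschloroclozapine reaches its brain within minutes, so the designer receptor is engaged when the ethanol arrives half an hour later. The effect may fade before five hours are up, but mice on intermittent access tend to drink heavily at the start. Any late catch-up drinking would shrink your difference, so fading cannot explain the fall.

The drug also reaches the mouse's native receptors, and could conceivably alter drinking there. To explain your result, though, it would have to cut intake by a third in anterior mice while sparing posterior mice given the same dose, virus and schedule. That is unlikely, especially with such a selective ligand at this dose. The posterior group likewise argues against a bad middle week, and recovery on saline argues against drift or lasting damage.

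Next the mouse walks to the spout and licks, with part of its motor cerebellum perturbed. Could it simply struggle to drink? A deficit large enough to remove a third of its ethanol intake should usually reduce water intake too, provided that is comfortably above the spill level. A subtler effect remains possible: as blood ethanol rises, the mouse may feel unsteady sooner and stop earlier. That would be a route to drinking less, and the reduction would still be real.

You could conclude that activating hM4D(Gi) in the transduced anterior cerebellum reversibly reduces five-hour ethanol intake by about a third, without generally suppressing drinking, and that the same treatment posteriorly does not. Base the regional claim on the site-by-treatment interaction. The experiment leaves open whether the mice value ethanol less or are more sensitive to it, and it says nothing yet about the full 24-hour intake.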